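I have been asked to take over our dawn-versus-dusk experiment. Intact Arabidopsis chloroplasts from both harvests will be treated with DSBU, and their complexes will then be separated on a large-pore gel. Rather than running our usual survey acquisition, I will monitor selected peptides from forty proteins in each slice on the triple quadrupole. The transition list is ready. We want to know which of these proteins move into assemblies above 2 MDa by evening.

A quick digitonin preparation could suggest that large assemblies are scarce at both times, when I had simply discarded them in the pellet. Cross-linked chloroplasts largely resist digitonin, and dodecyl maltoside releases little above 2 MDa. Targeted detection cannot fix that. Since covalent links now hold partners together, I will follow 1 mM DSBU with extraction in 1% SDS, then run the gel without Coomassie, using 0.1% SDS in the cathode buffer. Support for this is limited, so I will check that the high-mass signal drops when I omit DSBU.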